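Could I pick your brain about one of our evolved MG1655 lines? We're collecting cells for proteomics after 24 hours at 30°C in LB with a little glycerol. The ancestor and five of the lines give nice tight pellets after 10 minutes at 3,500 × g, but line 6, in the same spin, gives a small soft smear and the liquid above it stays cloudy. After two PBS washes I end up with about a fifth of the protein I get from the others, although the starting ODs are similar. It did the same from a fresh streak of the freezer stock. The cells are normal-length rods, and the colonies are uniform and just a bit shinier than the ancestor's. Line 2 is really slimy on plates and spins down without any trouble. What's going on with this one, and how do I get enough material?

My best bet is that line 6 keeps a hydrated coat of colanic acid attached to its cells, which slows settling and packing, so you're pouring them away. Anchored capsule can leave colonies only slightly shiny even when production is high. Line 2 probably sheds its slime, leaving cells that pellet normally.

Try 12,000 to 15,000 × g for 30 minutes at 4°C in suitably rated tubes, including for the washes. Pipette off the liquid once it is clear and wash only once. If the pellet stays soft, dilute the culture threefold in cold PBS first and spin longer. Filters are likely to clog with polymer. Harvest every line identically so the proteomes remain comparable.

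Check the cloudy supernatant under phase contrast with India ink. Intact cells with halos support a capsule, whereas ghosts and debris suggest lysis, in which case harvest everything earlier. If colanic acid is responsible, deleting wcaJ should restore a tight pellet.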